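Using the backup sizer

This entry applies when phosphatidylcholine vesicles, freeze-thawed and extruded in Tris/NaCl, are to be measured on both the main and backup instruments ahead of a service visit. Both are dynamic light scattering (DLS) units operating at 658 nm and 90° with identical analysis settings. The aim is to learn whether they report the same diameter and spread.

Each unit derives size from fluctuations in scattered light, so both results are intensity-weighted. Vesicles look more uniform than DLS indicates when particle-tracking counts are converted to intensity weighting, but this comparison involves neither tracking nor conversion.

1. Measure the same preparation on each unit, so that batch differences do not enter.
2. Fit by cumulants as usual, because this gives identically defined diameters and polydispersity indices.
3. Compare diameter with diameter and index with index, exactly as reported, since optics and weighting already match.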